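**Handout: What replication can repair**

Fluorescent tagging in isolated leaf cells is meant to assign proteins to their compartments. In a dark incubation, a protein heading for the chloroplast's internal membranes may get only as far as its fluid interior, probably because light must supply a proton gradient. Imaging more cells just repeats the error, since a shared barrier to transport affects them all.

**Exercise.**

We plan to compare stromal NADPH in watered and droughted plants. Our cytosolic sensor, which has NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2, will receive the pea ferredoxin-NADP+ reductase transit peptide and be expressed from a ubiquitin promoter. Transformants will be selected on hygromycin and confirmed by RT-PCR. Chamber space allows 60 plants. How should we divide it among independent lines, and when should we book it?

**Solution.** Both questions presume that an expressed, addressed protein will arrive, and nothing in the plan tests this. Independent lines guard against accidents of insertion site, but they all carry the same cargo, just as all the cells on a dark plate share the same darkness. Here the blocked step is accumulation in the chloroplast itself. Lines could pass selection and RT-PCR, yet give no usable stromal signal, costing months of propagation.

Changing the lighting is not the established answer in this case. The sensor fails to accumulate in chloroplasts with its 45-residue linker, although it expresses in the cytosol. A 30-residue version gets there with the same transit peptide and has the same NADPH response in vitro. The reason is unknown.

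Begin the schedule, therefore, by shortening the linker to 30 residues. Express both lengths transiently and compare their fluorescence with chlorophyll. Make stable lines once the short version localises, and book the chamber once those lines show stromal signal. Three such lines, with ten plants per line per treatment, would be a reasonable division.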